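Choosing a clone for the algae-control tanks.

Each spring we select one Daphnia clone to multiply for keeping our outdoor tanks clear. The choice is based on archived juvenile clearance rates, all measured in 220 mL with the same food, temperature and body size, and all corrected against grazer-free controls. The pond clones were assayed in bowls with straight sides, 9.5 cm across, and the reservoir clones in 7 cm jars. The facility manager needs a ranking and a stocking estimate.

1. Calculate water depth divided by diameter before ranking anything. The bowls give 0.33 and the jars 0.82. Higher ratios slow swimming and reduce clearance, so the archive probably favours the pond clones. Control corrections and ample oxygen do not remove this bias.

2. Shortlist clones within each vessel type, because only those records are directly comparable. Do not rescale rates by swimming speed, which provides no reliable conversion.

3. Retest the finalists together at one volume and ratio, so that shape cannot decide the winner. Give each about six grazed vessels and six controls, with equal animal size, density, food and mixing.

4. Rank them by V × ln(Cc/Cg)/(Nt), where V is volume, Cc and Cg are final control and grazed algal densities, N is animal number and t is time. This allows for background algal growth.

5. Measure the winner's clearance in an actual tank before fixing stocking numbers. Evidence for the shape effect comes from water a few centimetres deep, and directional sunlight or predator cues may override it.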